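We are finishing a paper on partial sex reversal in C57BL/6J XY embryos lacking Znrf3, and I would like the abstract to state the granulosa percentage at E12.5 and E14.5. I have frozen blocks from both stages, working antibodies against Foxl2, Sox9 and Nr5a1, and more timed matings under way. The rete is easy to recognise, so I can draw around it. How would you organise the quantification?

Order a Pax8 antibody before cutting. Your mutants accumulate feminised supporting-like cells that can be Foxl2-positive and Sox9-negative. They appear to extend into the poles, so drawing around the rete will still give an overcount.

Apply all four antibodies together. Verify Pax8 in mesonephric tubules, but score anything above your negative control as positive, since the cells most easily mistaken for granulosa express it most weakly. Keep separate tallies for the two poles, centre and mesonephric border.

Divide Foxl2-positive cells lacking both Sox9 and Pax8 by gonadal somatic cells and multiply by 100. Repeat while ignoring Pax8, and present the difference as ambiguity rather than as upper and lower limits. Describe the cells as candidates, because this scheme is unvalidated and no known marker makes a clean division.

For the abstract's number, use the coming litters for single-cell RNA sequencing of individual gonads. Cluster them with C57BL/6J XX and XY controls at each stage, and count granulosa cells, supporting-like cells and uncommitted precursors separately.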